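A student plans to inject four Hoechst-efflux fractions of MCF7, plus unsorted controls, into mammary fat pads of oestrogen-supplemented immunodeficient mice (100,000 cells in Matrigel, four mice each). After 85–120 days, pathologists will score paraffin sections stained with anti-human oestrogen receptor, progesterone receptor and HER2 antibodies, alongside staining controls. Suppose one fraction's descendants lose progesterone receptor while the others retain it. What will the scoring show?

MCF7 normally forms tumours that express oestrogen receptor and progesterone receptor without overexpressing HER2. An inoculum of 100,000 cells in Matrigel, with oestrogen support and three to four months to grow, should generally provide tissue to score, although not every injection need take. The tumours consist of descendants of the injected cells, so a loss inherited within one fraction will be represented in its sections.

The point to consider is that progesterone receptor expression is induced by oestrogen. Could a tumour look negative merely because its hormone supply was inadequate? For that to create a false difference between fractions, the supply would have to fail selectively in one group's mice. All groups receive supplementation, and a general shortfall would also weaken staining in the other fractions and the unsorted controls. An occasional poorly supplemented mouse would give an isolated weak tumour, which would not reproduce a consistent loss across one group. There is therefore no reason to expect hormone supply to distort this comparison.

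Immunohistochemistry is well suited to detecting the loss. The staining controls establish that the antibody and antigen retrieval worked, and pathologists score the nuclei of carcinoma cells, which they can distinguish from mouse stroma. MCF7 staining for progesterone receptor is often patchy, so positive tumours will vary in percentage and intensity. Four mice per group would be few for a subtle shift, but can reveal a clear contrast between retention and loss.

The scoring will show absent or nearly absent nuclear progesterone receptor staining in tumours from the affected fraction, and positive staining in those from the other three fractions and the unsorted cells. With no other change in phenotype, all groups will remain oestrogen receptor positive and HER2 negative, scoring 0 or 1+.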